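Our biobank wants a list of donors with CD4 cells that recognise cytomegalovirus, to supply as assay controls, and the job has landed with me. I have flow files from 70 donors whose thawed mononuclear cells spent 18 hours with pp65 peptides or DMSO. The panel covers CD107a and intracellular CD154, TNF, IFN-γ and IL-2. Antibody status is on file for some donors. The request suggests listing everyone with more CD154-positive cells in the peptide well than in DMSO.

What would a donor with no response look like? Their two wells would differ by chance, so about half the time peptide would win. High overnight CD154 background could make that gap look substantial, and non-specific activation could widen it. CD107a has background trouble too.

So, after looking over each marker's DMSO values, I'll base my list on CD4 cells expressing TNF, IFN-γ or IL-2 in any combination. Their counts and the CD4 totals from both wells go into MIMOSA, the Bayesian mixture model. To be listed, a donor must clear two bars: a false discovery rate of 0.01 or below, and at least three times the DMSO frequency. Losing faint responses is tolerable when choosing controls. I'll describe memory subsets only for listed donors, and log CD154 without cytokines as unconfirmed.

My doubt about CD154 comes from limited tuberculosis work, on which labs differ, so pp65 may behave otherwise. Before sending anything, I'll plot both readouts for our seropositive and seronegative donors and check that my calls distinguish them.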